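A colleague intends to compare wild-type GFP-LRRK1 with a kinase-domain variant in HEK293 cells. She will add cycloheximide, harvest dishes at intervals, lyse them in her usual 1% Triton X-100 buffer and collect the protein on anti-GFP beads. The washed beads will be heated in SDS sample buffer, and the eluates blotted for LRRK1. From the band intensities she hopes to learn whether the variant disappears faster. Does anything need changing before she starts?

Her buffer can stay. Triton is a problem when immunoprecipitated LRRK1 has to work as an enzyme: GFP-LRRK1 from HEK293 cells has less kinase activity after preparation in 1% Triton than in 0.3% CHAPS or 1% digitonin. Her beads, however, go straight into SDS, and she measures only how much LRRK1 they hold. All three detergents recover similar amounts, so a switch would gain her nothing.

She should carry out the work as follows.

1. Split each transfected population into equal dishes, so that every time point begins with comparable expression. Include untransfected cells to identify nonspecific bands.
2. Harvest the zero-time dishes, add cycloheximide to the others and collect them at the planned intervals.
3. Lyse every dish in the same volume of cold 1% Triton buffer with protease inhibitors. Clear the lysates by centrifugation and save some of each as input.
4. Incubate equal fractions of each lysate with anti-GFP nanobody beads for two hours in the cold. Use excess beads, because saturation would hide the early part of the decline.
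5. Wash all samples identically, heat the beads in SDS sample buffer and load equal fractions of the eluates.
6. Blot for LRRK1 within the linear range of detection. Probe the inputs for a long-lived loading control to confirm that comparable material went into each pull-down.
7. Divide each LRRK1 signal by the zero-time signal for the same construct, and plot the fraction remaining against time. Repeat with independent transfections.

A curve that consistently falls more steeply for the variant means that it is lost faster from the extracted pool. That reading does not depend on the captured protein retaining any catalytic activity, so she should run the chase in Triton as planned.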